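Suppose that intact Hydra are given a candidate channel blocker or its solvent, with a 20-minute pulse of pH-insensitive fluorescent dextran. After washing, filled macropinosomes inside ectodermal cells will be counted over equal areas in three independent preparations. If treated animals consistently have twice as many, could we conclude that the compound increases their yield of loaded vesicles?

A blocker's apparent benefit invites caution, because signs of progress can exaggerate completion. An intact reading frame, for example, does not guarantee an active bacterial enzyme. In intact Hydra, 50 µM gadolinium chloride markedly increases cups without detectably increasing filled vesicles, so cup counts cannot justify expecting more than the control yield.

That error requires an earlier stage to substitute for the outcome. Here there is no substitute: dextran inside a vesicle after washing has already been engulfed.

The ordinary conclusion would therefore hold. Compare the groups with animals nested within preparations, report the increase with its uncertainty, and use that measured yield to plan further work at this dose and pulse length.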